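# Calibrating resonant Auger spectra when the vibrational origin is lost

When molecular resonant Auger spectra are calibrated on the molecule's own valence bands, a vibrational origin that dominates direct photoionisation can become unidentifiable. In gas-phase pyrrole at the carbon K-edge, with 40–120 meV analyser resolution, this happens to the first band (D0), while the envelope of the second (D1) changes much less. Mistaking a vibrationally excited peak for the origin would make every calibrated kinetic energy too high.

## Why it happens

The band shapes vary across the resonance, probably because nuclear motion in the core-excited state shifts intensity away from the origin. Resonant measurements also involve faster electrons and often coarser resolution than direct ones at low photon energy, so blurring may contribute.

## What to do

1. Record the valence bands several eV below the resonance and at each resonant photon energy you need, with identical slits and pass energy.
2. Overlay the spectra on a binding energy axis using the calibrated photon energies, without aligning peaks. An origin lost only on resonance indicates real reshaping. One also lost off resonance points to resolution or signal limits.
3. If the origin is lost, first try the prominent peak of the band whose envelope changes least. In pyrrole, this is the D1 peak at 9.2 eV.
4. Check that this peak stays measurable and holds its position throughout the overlay. Include any shift, and the precision of the reference value, in your uncertainty.
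5. If the peak is steady enough, assign it the binding energy of the same feature in the direct spectrum, BE_ref. Measure its kinetic energy, KE_ref, and add Δ = (hν − BE_ref) − KE_ref to the kinetic energy axis. If no band is stable, use a calibrant gas or off-resonance spectra with identical analyser settings.

## How far it reaches

Envelopes can also change on resonance in much smaller molecules. At pyrrole's nitrogen edge, these bands change little with photon energy, but D0 is weak and D1 is again the reference to try. Don't assume that loss of the origin, or a steadier second band, carries over to other molecules or finer resolution.

## When the origin is still right

The origin remains suitable for direct spectra. It is also valid on resonance whenever it stays resolved and securely assigned, even if weakened, because its binding energy does not depend on the ionisation route.

## The decision

Keep the origin if you can identify it on resonance. Otherwise, try the prominent peak of the least changed band, and adopt it if its position holds within the accuracy you need.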